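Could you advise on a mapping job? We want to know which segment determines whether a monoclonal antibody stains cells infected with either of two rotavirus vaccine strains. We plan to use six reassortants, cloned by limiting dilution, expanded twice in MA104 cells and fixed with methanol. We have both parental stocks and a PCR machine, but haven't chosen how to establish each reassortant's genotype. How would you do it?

Choose with the cloning step in mind, because it makes a single founder likely without ensuring one. Whenever that is so, the typing method has to reveal what else is present as well as name the majority. Methods that sample a few sites can lose a second population to uneven amplification or a weak band.

In your case, a stock typed as carrying the unstained parent's segment could still light up through a hidden minority. With only six stocks, that might make you exclude the right segment.

I would sequence. Influenza reassortants cloned by dilution and typed by restriction digests can retain both parental versions of a segment, visibly so in ordinary traces, and frequently have amino acid changes. The frequency may differ in rotavirus, so treat this as something to check.

Cover all eleven segments in the passage you stain, with both parents alongside. Read the traces wherever the parents differ, since a consensus can conceal mixtures. Sanger generally needs a minority of 15–25%, so measure your limit for each segment with known parental blends. Finally, plaque-purify, genotype and stain several subclones per stock, and accept the segment that staining consistently follows.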